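Counts of new things run high whenever a wrong assignment looks just like a real event.

Neuroscientists who photograph developing mouse cortex daily may match fluorescent presynaptic spots by position. Because the spots can travel, a surviving spot gets entered as one elimination and one formation. Keeping only large spots fails to help enough, since those move too.

Ecologists who accept every animal call or dropping as evidence of residence likewise overcount occupied plots, since sounds cross boundaries and old droppings look recent. They estimate the error with help from unambiguous records. In each field, progress depends on observations whose identity is certain.

Exercise.

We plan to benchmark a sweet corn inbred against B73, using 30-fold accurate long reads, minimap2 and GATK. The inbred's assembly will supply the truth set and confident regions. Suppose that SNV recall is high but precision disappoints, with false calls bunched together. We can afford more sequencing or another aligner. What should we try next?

Solution. A wrongly assigned read looks like a variant, much as a wandering spot looks like a new synapse. Reads from sequence absent in B73 enter confident regions as sounds enter a plot, inflating the count. Demanding mapping quality 60 resembles keeping large spots, since the impostors qualify too.

This error can outweigh the cost of polyploidy, and more depth can worsen it. Keep minimap2 for now: Winnowmap2 matches it in humans, but the little evidence available predicts lower F1 here. Unlike the ecologist, we can manufacture unambiguous records. Simulate 10-fold and 30-fold reads from the assembly, keep those with over half their bases from one-to-one regions, and compare with unfiltered runs. If precision recovers and stops declining with depth, try a closer reference or pangenome, then benchmark again, because neither remedy is proven.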